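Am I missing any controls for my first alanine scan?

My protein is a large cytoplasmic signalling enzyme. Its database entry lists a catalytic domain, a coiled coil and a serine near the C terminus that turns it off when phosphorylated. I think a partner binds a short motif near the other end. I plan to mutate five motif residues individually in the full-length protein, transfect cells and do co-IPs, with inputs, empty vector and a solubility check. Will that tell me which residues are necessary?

Best answer: The serine that turns your enzyme off matters here, however far it is from the motif. A substitution can increase phosphorylation at such a site and thereby shut down binding. A dispensable residue then looks essential, while every control you listed looks fine. Even an activity assay could mislead you, since an inhibited enzyme is easily taken for a misfolded one.

The key addition is to make every mutant twice, with that serine intact and with it changed to alanine.

1. Before buying primers, look up all known inhibitory sites and match their numbering to your isoform.
2. Build wild type, the off-switch mutant, five singles and five doubles. These twelve take priority over replacing the whole motif, which would need its own pair anyway.
3. Run them side by side and probe the precipitates for your enzyme, the partner and the phosphorylated serine. The site-specific antibody should give no band on the off-switch mutant. If several sites are plausible, pursue those that gain phosphate as binding drops.
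4. Divide the partner and phospho bands by the enzyme recovered in each lane.
5. Judge singles against wild type and doubles against the off-switch mutant. Removing inhibition can boost binding by itself, so using wild type for everything could suggest a rescue that isn't there.

A single that gains phosphate, paired with a double that binds normally, points to regulation. If binding comes back only partway, the residue may have a contact role too. If neither version binds, you have a possible contact and still need to rule out misfolding. Clearing one residue does not clear the whole motif.

Finally, probe for another partner to assess selectivity, and assay signalling separately, because restored binding need not mean restored function.

The evidence for this effect is mostly qualitative and comes from one overexpressed protein, so I can't give you odds. Your paired lanes will show whether it applies.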